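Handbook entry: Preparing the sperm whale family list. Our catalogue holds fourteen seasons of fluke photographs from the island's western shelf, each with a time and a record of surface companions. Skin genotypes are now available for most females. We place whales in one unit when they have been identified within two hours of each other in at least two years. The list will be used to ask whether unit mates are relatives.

1. Examine each well-sampled year before fixing membership. Links never expire, so merging units can be lumped through many links, diluting relatedness.
2. Score pairs as twice their days clustered together divided by their summed identification days. Calculate yearly modularity, since values above about 0.3 suggest subdivision.
3. Keep subsets separate if they progress from separation to near-constant company, and date the merger. If association merely fluctuates, label modules within one unit.
4. Test kinship pooled and split, because evidence is thin and no validated cutoff distinguishes these patterns.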